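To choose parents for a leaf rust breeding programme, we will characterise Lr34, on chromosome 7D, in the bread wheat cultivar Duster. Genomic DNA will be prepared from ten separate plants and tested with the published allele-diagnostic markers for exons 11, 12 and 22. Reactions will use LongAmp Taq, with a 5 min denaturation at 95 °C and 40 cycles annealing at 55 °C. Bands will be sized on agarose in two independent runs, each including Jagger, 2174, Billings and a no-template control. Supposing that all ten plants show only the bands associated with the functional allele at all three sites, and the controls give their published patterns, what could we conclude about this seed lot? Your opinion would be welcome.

The first thing I would ask is whether the bands really report the 7D gene, since bread wheat carries related copies that could amplify over 40 cycles. To mislead you, though, those products would have to mimic the functional pattern and hide the nonfunctional one. That should also spoil the discrimination among your controls, so their published patterns and a clean no-template reaction make it unlikely. Including exon 22 matters, because the Jagger-type allele looks functional at exons 11 and 12 but carries a premature stop.

The more substantial limit is that a cultivar's seed lot can contain several genotypes. If 10% of the seed carried another allele, ten randomly chosen plants would miss it about 35% of the time, whereas a half-and-half mixture would be missed only about once in a thousand. Ten out of ten puts the one-sided 95% upper limit for other types at roughly 26%. Repeating the PCR confirms the calls but does not tighten that limit.

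You could therefore conclude that the ten plants carry the functional Lr34 haplotype at all three sites, are homozygous as far as these markers show, and come from a lot that is predominantly of that type. That supports using Duster as a donor of Lr34's partial, adult-plant resistance, although the markers do not measure resistance itself. I would cross with the tested plants or their selfed progeny. If you need to use untested seed, about 30 plants without an exception would bring the limit below 10%.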